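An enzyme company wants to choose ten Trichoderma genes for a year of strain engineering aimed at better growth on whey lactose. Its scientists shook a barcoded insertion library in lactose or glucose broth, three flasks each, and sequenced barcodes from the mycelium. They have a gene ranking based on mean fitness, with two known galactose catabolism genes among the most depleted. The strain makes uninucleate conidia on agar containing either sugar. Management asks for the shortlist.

**1. Do the two familiar genes justify taking the top ten?**

They do not, because strong positive controls can surface while most scores are noise. Correlate gene fitness between flasks first. Liquid-grown mycelium can give values around 0.1, possibly because chance differences among germlings persist in hyphae that never separate and remix. Much of the engineering year could go to false leads.

**2. What data should determine the shortlist?**

Rescreen from spore to spore. Save some fresh conidia as a reference, spread the rest on replicate lactose and glucose plates, and sequence each replicate's mixed crop of new conidia. Correlations around 0.6 are plausible, although the evidence is narrow, so check in a pilot. Average log2(final/reference relative abundance) over each gene's barcodes.

**3. How can the company avoid choosing genes that merely affect sporulation?**

Those mutants also decline on glucose plates. Require lactose fitness below −1.5 and fitness/standard error below −3 against both the reference and glucose. Favor genes with several agreeing insertions, then confirm individual mutants before committing to ten.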